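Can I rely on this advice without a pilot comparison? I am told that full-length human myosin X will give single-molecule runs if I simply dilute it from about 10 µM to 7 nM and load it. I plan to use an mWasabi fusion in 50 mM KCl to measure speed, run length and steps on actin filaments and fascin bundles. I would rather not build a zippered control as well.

Yes, you can plan around it, and you don't need to build the control first. Under your conditions, the full-length motor moves processively on both tracks without added cargo or activating lipid. Its autoinhibition and the 0.6 µM Kd of its isolated coiled-coil tempt people to predict otherwise, but there are enough runs for all three measurements.

1. Place monomeric mWasabi at the N-terminus, and co-express the protein with calmodulin in the baculovirus system.
2. Keep the purified stock close to 10 µM.
3. Have your chambers of filaments or fascin bundles ready before diluting the motor.
4. Make motility buffer with 50 mM KCl and 0.5 µM calmodulin at pH 7.0. Include 1 mM ATP for speed and run length, or 2 µM ATP for stepping.
5. Dilute about 1,400-fold to reach 7 nM, and load immediately.
6. Acquire TIRF movies at 30 °C.

At the higher ATP concentration, runs last a few seconds. They average just short of 1 µm on single filaments and about 2 µm on bundles, where the motor is also roughly twice as fast.

The recipe works as written, although whether the concentrated stock and prompt loading are essential is unsettled. If you later want to use one dilution for several chambers, compare a fresh sample with one held for 30–60 minutes. Use BSA-containing buffer and low-binding tubes for both, and score runs per micrometre of actin per minute in unbleached fields. A change of tag or a move to physiological salt would also need its own check.

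Should you see no runs, test the preparation in a gliding assay. If it is active there, a reasonable substitute is residues 1–938 joined through a flexible 19-residue linker to a leucine zipper. For the experiment you describe, go straight to collecting data with the full-length protein.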